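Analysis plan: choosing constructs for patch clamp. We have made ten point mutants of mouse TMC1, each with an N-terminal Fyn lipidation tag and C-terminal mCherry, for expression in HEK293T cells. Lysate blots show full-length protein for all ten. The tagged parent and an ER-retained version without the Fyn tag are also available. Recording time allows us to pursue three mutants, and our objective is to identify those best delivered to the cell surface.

Assay choice. We will not rank by sulfo-NHS biotinylation. Its signal depends on labeling efficiency as well as abundance, and mouse TMC1 labels weakly even at the surface. Loading and leakage controls cannot reveal this, and good labeling of human TMC1 or mouse TMC2 does not validate our constructs. Inaccessible extracellular lysines are the probable, though untested, cause.

1. We will inspect predicted structures of our exact constructs, discounting buried, membrane-adjacent and salt-bridged lysines. Biotinylation will be reconsidered only if exposed lysines remain, the mutations spare them, and the tagged parent labels well above the retained control.

2. Every mutant and both controls will be coexpressed with EGFP-CAAX to mark the plasma membrane. TMC1 will be detected through mCherry.

3. An operator blind to construct identity will collect confocal sections with clear cell edges. Acquisition settings and thresholding rules will stay fixed.

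4. Each cell's thresholded Manders coefficient will be the summed EGFP intensity in pixels where both channels exceed threshold, divided by all above-threshold EGFP intensity. We expect roughly 0.5 for the tagged parent and nearly zero for the retained control.

5. The controls' spread will set the sample size. Mutants will be ranked by their means across independent transfections, with differences inside replicate variation declared ties.

6. Leading mutants will undergo plasma membrane isolation and western blotting, normalized to Na/K-ATPase. Because contaminating organelles contribute signal, we will run the retained control alongside and probe for the ER marker calnexin.

Decision rule. The three best candidates supported by both imaging and fractionation will advance, however weakly they biotinylate.

Limits. Colocalization distinguishes large differences, but it is unvalidated for fine ranking and cannot prove insertion. Delivery also does not determine current. TMIE can raise currents severalfold with little change in surface levels, so its coexpression will be held constant during recording.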